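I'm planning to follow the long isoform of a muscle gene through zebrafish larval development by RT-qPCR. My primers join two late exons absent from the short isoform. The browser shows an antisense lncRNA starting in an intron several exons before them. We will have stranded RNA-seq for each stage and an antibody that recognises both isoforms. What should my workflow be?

Start with the stranded reads. At mouse heart Trdn, a sense RNA starts beside an internal antisense promoter and shares the late exons, so primers there count it too. Whether your gene does this is unknown.

Look beside your promoter for a sense exon that splices onward but receives no upstream splices. If it appears, blot for the long protein and try primers bridging the promoter, with the reverse in an exon the short isoform lacks. Validate them on samples with long protein versus internal RNA without it. If deep data show no such exon, keep your pair.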